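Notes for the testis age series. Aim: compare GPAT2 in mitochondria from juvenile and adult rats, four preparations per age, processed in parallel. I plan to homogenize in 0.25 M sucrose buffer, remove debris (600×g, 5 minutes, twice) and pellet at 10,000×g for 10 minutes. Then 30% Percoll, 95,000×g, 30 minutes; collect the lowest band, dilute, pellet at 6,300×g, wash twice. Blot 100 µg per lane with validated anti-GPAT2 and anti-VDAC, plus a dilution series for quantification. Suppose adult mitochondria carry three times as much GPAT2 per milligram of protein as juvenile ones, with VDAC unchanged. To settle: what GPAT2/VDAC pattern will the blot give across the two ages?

I first wonder whether endoplasmic reticulum could supply some of the GPAT2 signal. Most microsomes stay in the 10,000×g supernatant, mitochondria-associated membranes band above the dense mitochondria in Percoll, and the slower washes remove more. To distort a threefold difference, the small remainder would have to be very rich in GPAT2 and differ between ages. Since GPAT2 is a mitochondrial outer membrane protein, I think that unlikely.

Next I ask whether the preparation selects different mitochondria at each age. Germ cell mitochondria change shape as they mature, and sperm tails may leave with the debris, so recovery will not be perfectly even. But I would need to lose a large, GPAT2-rich population preferentially from adults to erase the difference, and I have no particular reason to expect that. Isotonic sucrose and Percoll should not strip an integral membrane protein, and outer membrane damage would remove VDAC along with it. Residual Percoll can disturb a protein assay, but the washes reduce it and the within-lane ratio cancels the resulting loading error.

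Finally, 100 µg is a heavy load for something as abundant as VDAC. Saturation could hide unequal loading, while a saturated GPAT2 band would compress the difference. My dilution series will show both, so I can quantify within the linear range.

I expect similar VDAC bands at both ages and a clearly stronger GPAT2 band in adults, giving an adult GPAT2/VDAC ratio about three times the juvenile one, with ordinary scatter among the four preparations.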